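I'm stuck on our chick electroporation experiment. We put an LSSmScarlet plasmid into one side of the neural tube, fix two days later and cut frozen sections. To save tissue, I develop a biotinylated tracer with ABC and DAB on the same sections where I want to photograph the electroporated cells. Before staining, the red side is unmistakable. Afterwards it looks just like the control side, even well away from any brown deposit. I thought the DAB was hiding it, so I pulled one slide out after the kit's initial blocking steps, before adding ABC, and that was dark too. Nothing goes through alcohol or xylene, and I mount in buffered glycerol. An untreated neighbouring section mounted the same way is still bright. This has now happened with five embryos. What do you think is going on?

My best bet is the hydrogen peroxide in the kit's endogenous peroxidase block. LSSmScarlet is very sensitive to it, and even a mild block of 0.3% for 15 minutes can abolish its fluorescence, so don't count on a weaker one to help. Your slides already point to the blocking steps and clear the DAB and mountant. Less likely is an acidic blocking reagent, or reporter washing out of underfixed tissue.

To check, photograph four spare sections, then give one each the peroxide block, the remaining blockers, the detergent buffer or plain PBS for your usual times. Rinse and reimage at identical exposure. If only peroxide kills the signal, you have your answer. If another blocker does, replace it, and if buffer does, fix longer.

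For the next run, I'd photograph first:

- Mount in PBS and image the reporter, with a brightfield view for landmarks.
- Float the coverslip off, then block and develop as usual.
- Rephotograph and align the images, for example with BigWarp in Fiji.

If you don't need a permanent DAB preparation, fluorescent streptavidin is simpler. Use an Alexa Fluor 647 conjugate at about 1:500 for one to two hours, omitting the peroxide and any avidin/biotin block. Just skipping the block is unreliable with DAB, because the developer also contains peroxide and embryonic blood cells will stain.

Keep your five embryos' slides. An anti-RFP antibody that recognises mScarlet may still reveal the cells, except under heavy DAB.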